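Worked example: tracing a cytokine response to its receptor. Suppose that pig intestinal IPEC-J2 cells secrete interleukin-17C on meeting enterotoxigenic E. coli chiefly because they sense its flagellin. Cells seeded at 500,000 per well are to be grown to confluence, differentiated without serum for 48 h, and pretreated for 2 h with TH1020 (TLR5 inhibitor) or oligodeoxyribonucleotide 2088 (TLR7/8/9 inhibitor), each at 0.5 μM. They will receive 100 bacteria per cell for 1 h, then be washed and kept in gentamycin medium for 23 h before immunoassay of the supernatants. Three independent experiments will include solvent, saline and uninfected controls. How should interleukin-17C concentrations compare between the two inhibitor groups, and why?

Let's start with the pathway. Flagellin signals through TLR5, which TH1020 inhibits, while ODN 2088 acts on nucleic acid receptors that contribute little under our assumption.

Could the inhibitor run out or be outpaced? Assuming 1 mL per well, we have 0.5 nmol, or 3 × 10^14 molecules. With roughly half a million to a million cells and a generous 100,000 receptors each, that is at least a thousandfold excess, so receptor binding won't deplete it. Occupancy matters more, and 0.5 μM is roughly in TH1020's half-maximal range, so we expect partial blockade. Our 50 to 100 million bacteria might double once or twice during the hour, but equally in both groups. Washing then removes free inhibitor along with most of the stimulus, and gentamycin stops extracellular growth. Leftover flagellin could add some late signal, but the main exposure occurs with inhibitor present.

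Could a fall in interleukin-17C simply reflect dead cells? To halve secretion through cell loss alone, TH1020 would have to remove roughly half the monolayer beyond any damage from infection, which would be conspicuous. As written, the cells see submicromolar inhibitor for about three hours, with the remaining 23 hours coming after washout. Even if we replenished it, killing on that scale is unlikely in a confluent monolayer at this dose. Serum withdrawal, bacteria and gentamycin are shared with the infected controls, so they do not explain a selective fall.

We therefore expect lower interleukin-17C with TH1020 than with ODN 2088. The ODN group should resemble the infected saline and solvent controls because its flagellin sensing is intact, while the TH1020 group should fall towards the uninfected level, probably without reaching it.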